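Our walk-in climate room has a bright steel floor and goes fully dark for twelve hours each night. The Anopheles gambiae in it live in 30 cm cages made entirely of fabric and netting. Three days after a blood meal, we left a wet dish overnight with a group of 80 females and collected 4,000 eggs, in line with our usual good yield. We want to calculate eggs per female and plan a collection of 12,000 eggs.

Begin with where an egg can end up. If females lay E eggs and a fraction c reaches the dish, the morning count is D = c × E. The count represents production when c is close to one.

That condition can fail when Anopheles gambiae fly freely in a large cage with a reflective floor. The dish occupies a tiny share of the area, and in darkness females often lay on the metal, probably because it looks like water. In that setting, practical experience supports placing the dish near their shelter and lighting it dimly all night.

These females, however, are inside 30 cm fabric cages. They cannot reach the room's steel floor, they have no shiny surface to lay on, and the dish is always a short flight away. It is reasonable to take D as E and continue collecting in the dark, with no lamp.

The calculation and collection follow directly.

1. Divide the count by the number of females. Here, 4,000 ÷ 80 gives 50 eggs per female for that night. This average includes any females that did not lay.
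2. Divide the target by that yield. You need 12,000 ÷ 50 = 240 females, which is three cages at the present stocking. A fourth would allow for ordinary variation between batches.
3. Use mated females of a similar age to the last group, and give them their usual blood meal.
4. Three days later, put a dish containing a soaked sponge covered with filter paper into each cage before dusk.
5. Let the room go dark on its normal schedule.
6. Remove the dishes in the morning, count the eggs and add the counts together.

If the females perform as before, three cages should supply about the 12,000 eggs required.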